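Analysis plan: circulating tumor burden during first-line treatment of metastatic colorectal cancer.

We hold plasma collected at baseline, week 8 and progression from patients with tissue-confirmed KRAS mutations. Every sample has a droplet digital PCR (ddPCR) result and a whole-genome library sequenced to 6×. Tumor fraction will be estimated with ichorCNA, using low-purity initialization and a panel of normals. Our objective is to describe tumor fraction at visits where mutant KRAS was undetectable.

Calibration will precede interpretation. These settings do not guarantee low readings at low burden: ichorCNA may reach zero or may stall around 5%, for reasons that remain untested. We will establish our floor from donors withheld from the panel and from patient draws with independent evidence of minimal burden. If the groups differ, the patient distribution will govern. Agreement with ddPCR will also be examined by quartile of positive allele fraction, since high values can conceal a plateau.

KRAS-negative visits will then be classified as follows.

- Estimates of zero will be recorded as undetected, without implying absence of tumor DNA.
- Estimates within the floor's range will be recorded as unquantifiable.
- Estimates clearly exceeding it will be retained as possible ddPCR misses.

No upper bound will be derived from ddPCR sensitivity, because one undetected mutation does not limit genome-wide signal. Figures will accommodate tens of percent.

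For each possible miss, we will compare the copy number profile with tumor tissue and the patient's other visits, and check whether imaging supports active disease.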